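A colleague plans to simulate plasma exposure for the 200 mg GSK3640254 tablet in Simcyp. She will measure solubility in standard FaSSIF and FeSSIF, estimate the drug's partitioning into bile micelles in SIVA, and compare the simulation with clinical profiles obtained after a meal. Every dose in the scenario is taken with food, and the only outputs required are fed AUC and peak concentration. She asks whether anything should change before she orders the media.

The plan is sound for this purpose.

There is a known problem with these media for this drug, so it is worth checking whether it applies. The original FaSSIF and FeSSIF recipes lack oleic acid and cholesterol, and oleic acid cuts the fasted solubility of GSK3640254 by about half. Micelle:water partition coefficients fitted to the standard media predict too much fasted exposure, which makes the increase with food look too small. Anyone who needs a fasted prediction or a fed-to-fasted ratio should fit to a pair of media containing both lipids. That improves the fasted prediction, although it still misses how fed solubility varies with pH.

Here, however, every dose is taken with food and only fed exposure will be reported. Fed predictions are similar with either set of coefficients, so preparing the extra media would make little difference to her answer.

She can proceed as follows.

1. Prepare standard FaSSIF with 3 mM taurocholate and 0.75 mM phosphatidylcholine at pH 6.5.
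2. Prepare standard FeSSIF with 15 mM taurocholate and 3.75 mM phosphatidylcholine at about pH 5.
3. Incubate excess drug in each for 24 hours at 37 °C, remove the undissolved solid, and measure the dissolved concentration.
4. In SIVA, fit one neutral and one ionized coefficient to the two measurements together.
5. Enter both coefficients in Simcyp, simulate the 200 mg tablet with food, and compare AUC and peak concentration with the clinical values.
6. Describe the model in the report as a model of fed exposure, since agreement after a meal does not validate the coefficients for fasted dosing.

She should order the standard media and run the work as planned.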